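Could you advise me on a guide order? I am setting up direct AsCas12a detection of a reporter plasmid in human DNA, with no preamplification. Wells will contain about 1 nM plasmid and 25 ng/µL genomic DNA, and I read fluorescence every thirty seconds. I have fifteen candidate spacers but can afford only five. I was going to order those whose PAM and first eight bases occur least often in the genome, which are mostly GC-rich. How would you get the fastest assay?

I would redo that shortlist, because the rarest seeds may give you more inhibited guides. The delay depends on how many PAM-plus-seed decoys exist and on the time spent at each. Even at equal counts, slowdowns differ severalfold. GC-rich partial hybrids probably persist longer, although that explanation is unproven.

Start by tallying purines, G/C and uracils in the eight PAM-adjacent bases of each guide RNA. Whole-spacer GC content will hide what you need. Keep seeds with roughly five or more purines, and among these prefer low GC achieved through adenine. Drop pyrimidine-rich seeds, above all those heavy in uracil. Then use your genome search to watch for abundant repeats.

Order the best five and run triplicates with and without your 25 ng/µL human DNA. Subtract no-target wells and read off the time to half plateau. Dividing the half-time with DNA by the half-time without it tells you robustness, but for speed, keep whichever guide has the shortest half-time with DNA. Do run this check, since the rules come from few guides in synthetic background and have exceptions.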